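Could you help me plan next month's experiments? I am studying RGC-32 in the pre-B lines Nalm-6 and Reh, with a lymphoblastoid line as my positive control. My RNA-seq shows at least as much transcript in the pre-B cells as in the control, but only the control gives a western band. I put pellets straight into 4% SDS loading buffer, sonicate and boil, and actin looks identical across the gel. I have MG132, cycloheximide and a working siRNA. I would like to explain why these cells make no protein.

Most people would start with MG132, but another blank blot would leave you no wiser, because the protein could rise and still be too faint to see. Your cells may already make some. SDS alone can underreport RGC-32 however good the actin looks, and adding 300 mM NaCl can bring a weak band into view. Spend your first week testing that.

Mix your loading buffer to final concentrations of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. Make a second 10 mL batch in which you swap 0.6 mL of water for 5 M NaCl. Stay away from KCl, or the SDS will drop out of solution.

Collect all three lines in log phase, rinse twice with cold PBS, and make two matching pellets of each. Give one pellet each buffer, about 50 µL for every million cells, and sonicate and boil them alike. Put the same number of cell equivalents in every lane of one blot. Salty lanes can run unevenly, so draw your boxes around whole bands, avoid saturation and correct for actin. Watch your control too, as it may get stronger.

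I cannot promise a particular gain, since the support is qualitative and for this protein only. If the improvement repeats, switch every sample to salt and check that your siRNA reduces the band. Try other salt concentrations and re-extract any leftover pellet to see whether you are still losing material. If salt does nothing, stay with your present buffer and write "undetectable under the conditions tested."

Should you find a specific band that is still weak for its transcript level, run MG132 treatment and a cycloheximide chase, harvesting into the new buffer. Follow MYC as a fast-turnover control and stop before viability falls. Little decay and no accumulation would argue for reduced translation, although you would not yet have measured synthesis.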